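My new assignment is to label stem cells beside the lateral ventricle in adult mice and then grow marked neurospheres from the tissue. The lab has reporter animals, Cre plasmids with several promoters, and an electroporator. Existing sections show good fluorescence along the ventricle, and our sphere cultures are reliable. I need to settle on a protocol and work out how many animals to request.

What matters most is which cells the DNA can reach. From the ventricle, I would mostly hit the ependymal lining and miss the lineage that makes spheres. Choosing the GFAP plasmid or holding the mice for two months would still leave me with practically none labeled. I could easily fool myself, too, since the transfected cells make occasional neurons and briefly form clusters of 5-10 cells.

So I need GFAP-CreERT2 reporter mice and tamoxifen, and I can live with recombination in deeper astrocytes. Since the case against electroporation comes from limited work in young adults, I'll run about three mice with each technique and section extra electroporated animals to prove delivery worked.

I'll choose my size cutoff before looking, log small clusters separately, and passage anything that seems positive. With p as the labeled fraction of full-sized spheres, my request will be the target number divided by (p × spheres per mouse). If I find zero among N, the rough 95% ceiling is 3/N, ignoring mouse-to-mouse variation, and I'll drop that technique.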